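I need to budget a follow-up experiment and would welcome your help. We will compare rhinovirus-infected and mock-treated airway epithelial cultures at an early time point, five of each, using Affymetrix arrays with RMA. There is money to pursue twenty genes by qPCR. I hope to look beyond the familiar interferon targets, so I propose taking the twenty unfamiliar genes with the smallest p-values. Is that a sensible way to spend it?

Hold off ordering primers until you have seen M-versus-A plots. RMA can leave a small bias that changes with brightness, enough to give unchanged genes impressive p-values and bury real responders. Your shortlist would inherit both mistakes.

Plot infected minus mock mean log2 expression against the average of the two. Then, with control probe sets excluded, plot each array's departure from a reference against their average. For that reference, use row means with the top and bottom quarters trimmed away.

Where you see bowing, correct the whole experiment. Find about 5,000 probe sets whose ranks barely move across the ten arrays, run a lowess curve (span 0.25) through those points on each array's plot, and subtract its height from every probe set at the corresponding intensity. Retest, comparing replicate variance and your interferon targets before and after.

My money is on the dropouts being false leads, though I wouldn't swear to every one. Draw your twenty mainly from hits that survive, reserve a few places for important newcomers or dropouts, and run the qPCR with external standards.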